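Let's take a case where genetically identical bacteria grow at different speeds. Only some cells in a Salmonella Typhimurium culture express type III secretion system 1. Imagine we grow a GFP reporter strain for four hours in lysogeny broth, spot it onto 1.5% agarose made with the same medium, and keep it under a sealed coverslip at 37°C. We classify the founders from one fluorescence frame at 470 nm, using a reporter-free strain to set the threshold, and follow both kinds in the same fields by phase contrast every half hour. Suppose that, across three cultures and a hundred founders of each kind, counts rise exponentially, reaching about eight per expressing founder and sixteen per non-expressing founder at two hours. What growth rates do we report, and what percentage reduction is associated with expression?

Eight descendants per founder represent three doublings in two hours, and sixteen represent four. Because the counts rise exponentially, each specific growth rate is the natural logarithm of the fold increase divided by the elapsed time.

Light damage could distort the comparison, particularly if exciting GFP harmed expressing cells preferentially. However, there is only one 470 nm exposure, followed by a few low-intensity phase-contrast frames, and both types share the same fields. That single exposure would have to cost expressing lineages a whole doubling, which is implausible at ordinary imaging doses because GFP is a weak photosensitiser. Their neighbours' 30-minute doubling time also argues against appreciable general damage.

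Some descendants may switch expression state after classification. This would tend to narrow the difference between the groups, but sustained exponential growth gives no sign of substantial convergence over these few generations. It is enough to describe the rates as those of lineages classified by founder state.

The rates to report are ln(8)/2, or about 1.04 per hour, for expressing founders and ln(16)/2, or about 1.39 per hour, for non-expressing founders. These correspond to 1.5 and 2 doublings per hour, or doubling times of 40 and 30 minutes. Expression is associated with a 25% reduction in growth rate, which compounds to 50% fewer descendants at two hours.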